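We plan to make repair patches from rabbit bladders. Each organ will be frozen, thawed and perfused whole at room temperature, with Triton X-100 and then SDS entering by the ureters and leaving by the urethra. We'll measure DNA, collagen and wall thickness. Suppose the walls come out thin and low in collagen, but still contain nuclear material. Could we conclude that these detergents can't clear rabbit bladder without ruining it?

You would be pumping into a stretchy bag whose only exit is narrow. Such a bag swells until the pressure drives fluid out as fast as it arrives, and its contents are replaced slowly. The wall is then under strain while soaking in whatever has just been washed out of it.

Your narrow exit is the urethra. Rat bladders drained that way end up thinner, lose about half their collagen, and keep two to three times as much DNA as freely drained ones. Stretch probably damages the matrix while released DNA settles back on it, though neither has been shown. I would suspect the same in rabbit, so you could be blaming the detergents for a fault in the plumbing.

Before judging them, run some bladders with the apex cut off, so that fluid enters through both ureters and leaves without filling the organ. Widen the opening if anything pools. Give whole and opened bladders the same flow and detergent times, which you will need to establish for rabbit. Then compare DNA, collagen and glycosaminoglycans per dry weight, along with DAPI staining and thickness, against native tissue. If filling is responsible, the opened bladders should be both cleaner and better preserved, and you should make your patches that way.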